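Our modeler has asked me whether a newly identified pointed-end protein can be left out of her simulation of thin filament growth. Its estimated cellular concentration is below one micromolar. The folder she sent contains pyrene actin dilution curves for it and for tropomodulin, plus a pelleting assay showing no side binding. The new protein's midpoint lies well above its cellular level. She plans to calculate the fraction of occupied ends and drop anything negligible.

Her decision turns on which constant goes into c/(K + c). The folder gives me the concentration that slows subunit loss, but her simulation concerns addition. Those midpoints can differ by a couple of orders of magnitude. At a tenth of the shrinkage midpoint, a protein gives about a tenth of its maximal protection. If its growth midpoint were a hundred times lower, that same amount would give about nine tenths of its maximal block. I cannot recommend dropping it yet.

My plan is as follows.

1. I will preincubate seeds of 0.8 µM F-actin and 8 nM capping protein with the newcomer, then record initial slopes after adding 2 µM monomer (8% pyrene) in polymerization buffer.
2. I will start at a few nanomolar and climb to micromolar, widening the series until it straddles the midpoint. Copying the folder's doses could leave me with only a plateau.
3. For comparable loss rates, I will assemble 10 µM actin (20% pyrene) with 0.1 µM capping protein, incubate with the newcomer, dilute to well under 0.6 µM, and fit single exponentials.
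4. I will put tropomodulin through both assays, scale rates to their respective blanks, and fit each set to r = 1 − A·c/(K + c), where c is concentration, K the midpoint, and A the maximal fractional effect.
5. I will check barbed-end growth on individual filaments, monomer binding by sedimentation velocity, and nucleation at the top doses, which could hide a block.

She will get separate K and A values for addition and loss. The loss midpoint is just a half-maximal inhibitory concentration. The growth midpoint is an apparent dissociation constant, and treating it as occupancy remains an assumption until binding is measured directly. The precedent is only one family outside cells. If this protein proves weak both ways, omitting it becomes much easier to defend.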